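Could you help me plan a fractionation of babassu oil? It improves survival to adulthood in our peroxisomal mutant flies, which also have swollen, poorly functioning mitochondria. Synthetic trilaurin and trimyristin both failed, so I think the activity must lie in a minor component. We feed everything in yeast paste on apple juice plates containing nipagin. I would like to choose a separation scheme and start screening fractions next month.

Survival reflects the supplement and the medium acting together. Nipagin can harm mitochondria and hide rescue by purified fats while whole oil still works, so you may have excluded your answer. Before fractionating, retest both fats, oil and plain paste at existing doses, with and without nipagin, in mutants and healthy flies. Use fresh replicate plates and monitor microbes. Compare each fat's gain over plain paste between media, since masking is established in only one mutant. If a fat now matches the oil, fractionation may be unnecessary. Otherwise, check purity, dose, uptake and combinations first.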